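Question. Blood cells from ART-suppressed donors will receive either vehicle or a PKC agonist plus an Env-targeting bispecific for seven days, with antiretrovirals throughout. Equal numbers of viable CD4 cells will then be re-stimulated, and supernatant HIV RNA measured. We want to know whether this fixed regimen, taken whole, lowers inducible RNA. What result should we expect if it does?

Model answer. Fresh infection might seem able to refill the treated cultures, but the antiretrovirals prevent that.

More interesting is that one ingredient can move the readout unaided. When such an ingredient is also in the comparator, its effect is subtracted and less signal remains to be removed. A PKC agonist alone lowers re-stimulated RNA in some donors, so it may conceal a bispecific's contribution against an agonist-matched control.

Here, however, nobody is apportioning credit. Any fall caused by the agonist is properly part of the regimen's effect, so an agonist-only arm could not change the answer.

Expect less RNA in treated cultures than in vehicle. Run the two arms in replicate, divide the treated median by the vehicle median for each donor, and report the drop as the whole regimen's effect on inducible RNA.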